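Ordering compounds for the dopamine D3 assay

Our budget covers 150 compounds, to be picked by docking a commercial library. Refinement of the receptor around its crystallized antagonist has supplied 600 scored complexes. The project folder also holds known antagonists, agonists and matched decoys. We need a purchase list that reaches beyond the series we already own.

The order depends on which pocket ranks the library, so settle that first.

1. Shortlist 25 complexes by equally weighted, normalized docking and protein-quality scores. Never require low ligand RMSD or the canonical salt bridge. Screening uses the emptied pocket, so flipped poses can yield winners and near-native ones can lose to the crystal.
2. Fingerprint each complex by residue and interaction type. Cluster hierarchically on Jaccard distance (1 − shared interactions/interactions in either), starting at 0.6, to expose distinct binding arrangements.
3. Advance every cluster's best scorer, even from clusters of one, because rarity does not imply poor screening.
4. Dock antagonists, decoys and agonists into these and the crystal, keeping the best of three runs. Fingerprints alone cannot identify a winner.
5. Compare each family's enrichment (fraction recovered/fraction of library selected) at 1%, 5% and 10%, because refinement favors its own ligand's chemotype.
6. Confirm on held-out antagonists, since the supporting evidence is narrow and retrospective.
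7. Buy from screens against whichever structures cover the desired chemistry, including the crystal if it wins.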